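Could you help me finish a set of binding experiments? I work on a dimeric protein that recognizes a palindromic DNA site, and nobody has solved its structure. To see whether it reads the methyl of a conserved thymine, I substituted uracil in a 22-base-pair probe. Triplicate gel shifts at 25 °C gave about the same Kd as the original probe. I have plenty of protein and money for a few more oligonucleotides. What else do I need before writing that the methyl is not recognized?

Compare cytosine with 5-methylcytosine at that position, and footprint the DNA with and without protein. Uracil alone can mislead because the complex may change shape and offset the missing contact. How often this happens is unknown, so check your own protein.

1. Order T:A, U:A, C:G and 5-methyl-C:G versions, lengthened to about 60 base pairs. Alter only one half-site.

2. Determine every Kd in replicate, using competition against the labeled reference if weak complexes fall apart in the gel.

3. Calculate 0.59 ln[Kd(U)/Kd(T)] and 0.59 ln[Kd(C)/Kd(5-methyl-C)] in kcal/mol, and compare each with its error.

4. Label one end of one strand, and digest the thymine, uracil and methylcytosine versions with DNase I, free and at saturation. Inspect the free lanes first. Protection of the untouched half-site confirms occupancy.

Restored binding and normal cleavage with methylcytosine support recognition without proving contact. A protein-dependent change in uracil cleavage means that its Kd cannot isolate the methyl's contribution. Call an important contact unlikely only if both estimates are negligible, binding remains specific and the patterns agree.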